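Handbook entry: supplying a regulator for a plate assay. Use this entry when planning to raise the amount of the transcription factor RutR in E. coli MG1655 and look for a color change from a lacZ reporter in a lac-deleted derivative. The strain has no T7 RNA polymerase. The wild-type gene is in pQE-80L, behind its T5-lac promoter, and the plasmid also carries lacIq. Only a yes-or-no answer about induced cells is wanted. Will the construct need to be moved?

1. Identify the promoter, because it determines which polymerase is needed. The awkward case is a T7lac plasmid in a host without T7 polymerase. In E. coli U65, one such plasmid, a modified pRSFDuet-1, gives above-native RutR that varies with IPTG, so that kind of pairing deserves an immunoblot before it is discarded.

2. Note that this construct uses T5-lac. Although it is named after a phage, that promoter is read by E. coli's own RNA polymerase. The absence of the T7 enzyme has no bearing on it, and there is no mismatch to investigate.

3. Transform the reporter strain with the construct and, separately, with empty pQE-80L. The empty plasmid provides the usual baseline for reporter color.

4. Streak both on selective X-gal plates containing your normal IPTG dose. IPTG releases the Lac repressor, and giving it to both strains keeps their treatment equal.

5. Incubate them together so that color has the same time to develop. Score the difference, and keep the gene in its present vector.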